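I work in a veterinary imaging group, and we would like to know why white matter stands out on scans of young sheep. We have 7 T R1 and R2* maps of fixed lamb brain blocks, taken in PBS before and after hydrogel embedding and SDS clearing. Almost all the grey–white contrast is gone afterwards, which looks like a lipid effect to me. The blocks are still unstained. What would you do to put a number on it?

I would add one more scan, with the blocks back at their original size. SDS-cleared tissue can expand to roughly three times its volume and stays enlarged in PBS. Your maps may therefore reflect added water as well as missing lipid.

Outline grey and white matter in your existing images to get their volumes. Then leave the blocks in 47.5% 2,2′-thiodiethanol (TDE) until volumes and rates are steady. Verify that both tissues are close to baseline size, and image them with a tube of the medium before any staining.

Work out the white-minus-grey contrast C for R1 and for R2*. Present 1 − C(after)/C(baseline) in two columns, with PBS matching the buffer and TDE matching the volume. Contrast that comes back warns against assigning the whole loss to lipids.

Support for such recovery is sparse and comes from aged human tissue, so your scan must establish whether lambs show it. Examine the tube and echo decays for TDE's own effects, and stain neighbouring tissue for retained lipid and lost iron. Neither column isolates lipid completely.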